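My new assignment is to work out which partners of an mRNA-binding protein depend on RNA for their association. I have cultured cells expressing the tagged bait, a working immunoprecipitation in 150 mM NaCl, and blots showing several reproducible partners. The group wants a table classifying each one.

Most people would add RNase A to the usual lysate and call whatever stays RNA-independent. I could misclassify partners that way, because compact particles may protect their RNA until salt loosens them. How often this happens is unknown, so I will check mine.

I will incubate lysate with and without 100 µg/mL enzyme at 150, 450 and 600 mM NaCl before pulling down. My table will give digested partner/bait divided by undigested partner/bait, emphasizing the highest salt each interaction tolerates without enzyme. Anything released only by high-salt digestion counts as bridged by protected RNA.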